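Red cells crowd the cut tail of a zebrafish larva, lit by a reporter meant for the immune cells called macrophages. Some are actually neutrophils. A drug that holds back only neutrophils can therefore seem to act on macrophages.

Water testers meet something similar in Legiolert, which scores brown or cloudy wells as Legionella pneumophila. Other bacteria can give that signal, making one tap look persistently contaminated. Each sign has more owners than its users assume.

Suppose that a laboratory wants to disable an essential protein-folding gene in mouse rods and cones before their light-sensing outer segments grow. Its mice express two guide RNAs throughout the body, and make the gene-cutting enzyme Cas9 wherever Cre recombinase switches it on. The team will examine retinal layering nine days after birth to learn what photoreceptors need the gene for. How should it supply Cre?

Whichever promoter controls Cre becomes the team's red glow or brown well, its sole definition of the target. Any other cell using that promoter risks losing a vital gene, and photoreceptors would take the blame for the damage. Identifying those cells afterwards would not undo it.

The candidates differ in just this respect. The 12-kb Crx-Cre line also acts in the brain and the pigment epithelium behind the retina. Conventional deletion of both cytosolic HSP90 chaperones with it yields stunted mice and whorled retinas, probably because of that reach. With the 219-kb BAC-Crx-Cre, growth and layering are normal, yet outer segments still fail.

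The same trouble is only suspected with Cas9, but the team should order BAC-Crx-Cre by name. It should check with a tdTomato reporter that photoreceptors glow while pigment epithelium stays dark, then stain edited retinas to confirm where the protein has gone.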